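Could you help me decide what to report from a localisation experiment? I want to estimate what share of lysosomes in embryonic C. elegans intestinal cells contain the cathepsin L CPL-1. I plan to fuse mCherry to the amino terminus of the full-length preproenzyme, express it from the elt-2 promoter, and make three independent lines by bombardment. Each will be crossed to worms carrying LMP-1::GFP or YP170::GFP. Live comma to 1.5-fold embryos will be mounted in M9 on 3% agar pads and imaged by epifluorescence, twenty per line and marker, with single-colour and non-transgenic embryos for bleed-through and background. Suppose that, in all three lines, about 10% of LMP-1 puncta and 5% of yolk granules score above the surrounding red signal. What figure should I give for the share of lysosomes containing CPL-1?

Don't give a figure from this construct, because the 10% would not measure the share of lysosomes containing CPL-1.

What concerns me is the position of the tag. CPL-1 reaches lysosomes by first entering the ER, using a signal peptide at its amino terminus. Putting roughly 240 residues of mCherry ahead of that peptide will probably leave much of the fusion in the cytosol. Even if some enters the ER, removal of the signal peptide and later the propeptide would separate mCherry from the mature enzyme. Either way, red fluorescence no longer tracks CPL-1.

The few positive puncta could be chance overlap, aggregates or cytosolic fusion taken up by autophagy, since mCherry survives well in lysosomes. All three lines share this defect, and your bleed-through controls cannot reveal it.

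Move mCherry to the carboxyl terminus, ideally at the endogenous locus so that maternally supplied CPL-1 is labelled too. Check that the tagged allele supports embryonic viability, then repeat the LMP-1 count, preferably by confocal microscopy. Anti-CPL-1 staining would provide an independent estimate.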